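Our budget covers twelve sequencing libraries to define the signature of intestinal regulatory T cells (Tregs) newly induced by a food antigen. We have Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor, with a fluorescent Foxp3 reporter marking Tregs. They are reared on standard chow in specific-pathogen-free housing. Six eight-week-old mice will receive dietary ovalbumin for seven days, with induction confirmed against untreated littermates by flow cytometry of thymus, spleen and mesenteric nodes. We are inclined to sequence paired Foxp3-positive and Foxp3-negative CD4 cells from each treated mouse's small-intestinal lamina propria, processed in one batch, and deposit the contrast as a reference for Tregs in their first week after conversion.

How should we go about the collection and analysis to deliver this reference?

Calling these cells first-week Tregs requires that they were absent before feeding began. Could they come from the thymus? Without Rag, there are no endogenous receptor chains to support ordinary thymic Treg selection, and these mice essentially lack thymic Tregs. The planned flow cytometry covers that possibility.

But has the gut been idle for eight weeks? Its T cells have been surrounded by chow proteins and commensal microbes, in tissue rich in TGF-β and retinoic acid. A single receptor can recognise more than one peptide, so occasional cross-reactive stimulation could induce Foxp3 without ovalbumin. Though findings from different labs are mixed, such cells could accumulate locally while remaining scarce in thymus, spleen and mesenteric nodes. The controls would then look clean, although the one tissue being sequenced was never checked. Because the reporter shows current Foxp3 expression without dating it, older residents would be sorted alongside new converts, and their mature tissue programme could be deposited as an early signature. I cannot tell how numerous they would be, but the risk bears directly on the reference's label.

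Could digestion distort the contrast? Warm enzymatic treatment induces stress genes, but both populations share each digest, so pairing should remove most of that effect. Are the Foxp3-negative cells an unsuitable comparator because they also encounter ovalbumin? No, since shared exposure helps separate the Treg programme from general activation.

I would keep the six pairs, with one precaution before committing the libraries: count Foxp3-positive CD4 cells in the small-intestinal lamina propria of the untreated littermates, comparing absolute numbers with identically processed treated mice. This costs no sequencing. Sort both treated populations into lysis buffer and freeze them meanwhile. If the baseline is only a few percent of the treated count, prepare all twelve libraries together, model expression by mouse and Foxp3 status with false discovery control, and deposit the reference as intended. If it is substantial, describe the same contrast as intestinal Tregs of mixed age after ovalbumin feeding.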